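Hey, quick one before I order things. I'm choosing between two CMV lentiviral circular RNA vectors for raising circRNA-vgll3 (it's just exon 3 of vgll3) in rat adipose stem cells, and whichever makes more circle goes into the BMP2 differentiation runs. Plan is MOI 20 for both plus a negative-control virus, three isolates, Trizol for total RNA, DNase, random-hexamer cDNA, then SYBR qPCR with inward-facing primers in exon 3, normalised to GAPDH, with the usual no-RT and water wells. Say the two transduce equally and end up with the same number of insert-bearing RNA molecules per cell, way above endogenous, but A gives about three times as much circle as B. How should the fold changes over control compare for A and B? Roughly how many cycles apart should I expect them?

These vectors make a linear transcript first, and only some of it is back-spliced into a circle. Exon 3 is present in both forms, random hexamers copy both, and inward-facing primers amplify both. Your assay therefore measures total insert-bearing RNA. That would be harmless if both vectors circularised nearly everything, but with equal totals and a threefold difference in circle, at least two thirds of B's RNA must be linear.

So expect A and B to show about the same large fold change over control, roughly zero cycles apart. Reverse transcription around the circle might tilt the signal somewhat towards A, but you couldn't rank the vectors reliably on that. The no-RT and water wells won't flag the problem, because the linear template is real RNA.

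Order divergent primers that amplify across the back-splice junction instead. Sequence the product and check that the signal survives RNase R while a linear transcript drops, keeping untreated RNA for GAPDH normalisation. With those primers, A should come up about 1.6 cycles before B, matching the threefold difference.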